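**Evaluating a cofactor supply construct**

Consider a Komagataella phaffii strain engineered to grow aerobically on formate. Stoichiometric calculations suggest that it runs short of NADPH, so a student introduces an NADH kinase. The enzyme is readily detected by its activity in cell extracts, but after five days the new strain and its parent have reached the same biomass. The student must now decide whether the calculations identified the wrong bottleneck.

The usual response is to discard the construct, which overlooks a possible cost: extra NADPH can raise reactive oxygen species enough to cancel its benefit, especially while formate inhibits respiration. Instead, culture both strains with and without 10 mg/L butylated hydroxytoluene, matching solvent and using at least three clones. Divide the engineered-to-parent biomass ratio with protection by that without. A hidden benefit requires both this quotient and the protected ratio to exceed one. Because evidence is limited and laboratories disagree, measure reactive oxygen species in your own cultures too.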